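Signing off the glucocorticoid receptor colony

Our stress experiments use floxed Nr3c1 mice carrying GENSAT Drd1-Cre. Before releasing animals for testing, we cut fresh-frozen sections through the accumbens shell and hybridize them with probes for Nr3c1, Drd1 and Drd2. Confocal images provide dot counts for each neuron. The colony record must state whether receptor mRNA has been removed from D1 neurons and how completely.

The usual check compares D1 neurons with adjacent D2 neurons, which assumes the latter are untouched. With this driver, most shell D2 neurons can lose a floxed transcript as well. Whether Nr3c1 behaves that way needs measuring, as the evidence does not extend across alleles.

1. Hybridize Cre-negative sections alongside the conditionals, because only separate animals establish normal D2 expression.
2. Add matched germline-null tissue if your allele yields viable animals. Lenient scoring can call roughly 20% of null cells positive. If none exists, record that completeness is uncertain.
3. Map the probe and run RT-PCR across the deletion, since retained exons may supply signal.
4. Fix intensity and dot thresholds using the reference tissues, then score coded slides to prevent bias.
5. Where a null exists, convert each population's positive fractions to retention, (conditional − null) / (Cre-negative − null), to discount background.
6. Record the line as selective only if D1 retention approaches zero and D2 expression matches Cre-negative levels. Otherwise, stress phenotypes may involve both populations.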